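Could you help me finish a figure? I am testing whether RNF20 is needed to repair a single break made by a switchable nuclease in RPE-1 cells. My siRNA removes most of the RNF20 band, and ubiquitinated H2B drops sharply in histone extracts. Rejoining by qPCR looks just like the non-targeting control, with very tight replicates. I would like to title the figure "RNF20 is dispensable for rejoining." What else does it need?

The usual approach is to let whole-cell blots vouch for the knockdown, but they can overstate depletion at a break. Your leftover RNF20 might be ample for one site, however closely the replicates agree.

The priority is to follow RNF20 and its product at the cut.

1. Harvest both transfected groups uncut, at nuclease shutoff, and roughly 4, 16 and 24 hours later. Adjust these times to recruitment in the non-targeting cells. Split each harvest for chromatin, western and repair PCR, and verify similar cutting.

2. Immunoprecipitate chromatin for RNF20, ubiquitinated H2B, total H2B and IgG, keeping antibodies identical between groups. Amplify next to the cut and far away.

3. Using percent input, calculate residual occupancy as (knockdown − its IgG) / (control − its IgG), skipping times when the control is near background. Normalize the mark to total H2B.

Keep your title only if occupancy and local ubiquitination remain suppressed throughout. If RNF20 rises above uncut levels, even late, write "Rejoining was unchanged at the depletion achieved" and call the requirement unresolved. Then repeat these measurements with a degron.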